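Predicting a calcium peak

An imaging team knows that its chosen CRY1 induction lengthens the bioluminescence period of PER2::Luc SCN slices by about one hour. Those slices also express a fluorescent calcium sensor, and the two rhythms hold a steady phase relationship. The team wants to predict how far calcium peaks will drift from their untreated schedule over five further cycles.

Sensitivity to CRY1 can differ between lines with fused and native PER2. Here both signals come from the same slices, so they share one PER2 genotype and one clock.

With period T and reporting delay d, peak k occurs at t(k) = t(0) + kT, where t(0) includes d. Subtracting successive peaks cancels the delay and leaves T for either signal. Induction therefore changes both periods by the same ΔT, and drift after k cycles is kΔT. Use the bioluminescence estimate unchanged: five cycles add about five hours.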